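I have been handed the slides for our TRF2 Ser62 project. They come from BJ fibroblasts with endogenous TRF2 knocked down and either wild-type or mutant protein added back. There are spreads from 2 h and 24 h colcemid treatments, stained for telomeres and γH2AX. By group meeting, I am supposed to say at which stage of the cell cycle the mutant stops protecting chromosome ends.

The natural first move is to call the 2 h foci inherited and subtract them. But that assumes mitotic deprotection still takes about four hours, and this substitution may shorten the wait. I need untreated interphase nuclei too, with knockdown alone showing that I can detect damage that wild-type rescue suppresses. I'll calculate mutant minus wild-type counts separately for nuclei and each arrest. Normal nuclei with raised 2 h counts would indicate accelerated mitotic deprotection, whereas raised nuclear counts would suggest some inheritance. Until then, I'll leave any early excess unassigned.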